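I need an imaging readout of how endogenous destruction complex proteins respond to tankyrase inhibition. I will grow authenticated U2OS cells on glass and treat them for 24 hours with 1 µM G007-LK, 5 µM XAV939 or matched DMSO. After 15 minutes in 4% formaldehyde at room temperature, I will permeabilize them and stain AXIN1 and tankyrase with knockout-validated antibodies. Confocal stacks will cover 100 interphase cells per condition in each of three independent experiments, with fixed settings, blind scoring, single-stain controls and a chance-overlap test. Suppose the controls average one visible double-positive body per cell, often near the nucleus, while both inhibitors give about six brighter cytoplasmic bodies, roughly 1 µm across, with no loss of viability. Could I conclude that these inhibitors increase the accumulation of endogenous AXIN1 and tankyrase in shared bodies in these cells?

Tankyrase marks both AXIN1 and itself for degradation, so inhibiting it should leave the treated cells with more of each protein. More fluorescence in two channels means more accidental overlap and more bleed-through, and either could make bodies look double-positive. But the single-stain controls would expose bleed-through, and six objects a micrometre across occupy very little of a spread U2OS cell. Repeated coincidence in confocal stacks is unlikely, and the chance-overlap test measures how unlikely. Knockout validation also gives me good grounds to trust what each antibody recognizes.

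Could the extra bodies have been present all along, too faint to count? Some could, since fixed settings impose a fixed detection limit. That would matter if I claimed that the inhibitors assemble new bodies from scratch. However, a faint body that becomes visible by gaining AXIN1 and tankyrase is itself an instance of accumulation, so my conclusion holds either way.

Formaldehyde can shift proteins into or out of condensates while it acts, and permeabilization can remove some soluble protein. Here the cells are crosslinked before they are permeabilized, which limits extraction, and losing diffuse background would not by itself make bodies brighter at the same settings. Fixation might alter the exact sizes or counts, but it is a strained explanation for a sixfold rise in large bodies containing two proteins that bind each other and naturally polymerize. Live imaging would require tags that could themselves disturb that assembly.

An unrelated drug effect also seems unlikely. XAV939 can inhibit other PARPs at 5 µM, but the chemically distinct and more selective G007-LK gives the same picture. The solvent is matched, viability is unchanged, and scoring only interphase cells excludes mitotic rearrangements. Blind scoring across three independent experiments guards against my expectations and against one unusual culture.

If the three experiments agree, I would conclude with good confidence that both inhibitors increase the accumulation of endogenous AXIN1 and tankyrase in shared bodies in these cells. I would run the experiment as designed.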